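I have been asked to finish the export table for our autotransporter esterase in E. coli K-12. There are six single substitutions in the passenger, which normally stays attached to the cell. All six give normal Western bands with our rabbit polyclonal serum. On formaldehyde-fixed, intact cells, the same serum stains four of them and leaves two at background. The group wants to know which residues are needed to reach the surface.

Writing "export-defective" beside those two could mislabel proteins that are sitting on the surface. The Western shows that the serum recognizes denatured protein. Staining may depend on just a few epitopes accessible in the folded, fixed passenger, and one substitution can apparently change the fold enough to hide them all. The evidence for this is narrow and its frequency unknown, so I will write "not detected by this antibody" and test both.

Shaving comes first. I will treat intact, unfixed cells at 10^9 cells/mL with 20 µg/mL proteinase K at 37°C, choosing a time that removes wild-type passenger but spares a protease-sensitive periplasmic control. Then I will stop digestion and blot beside untreated cells. Our serum is usable here because the samples are denatured. Loss of the band means the passenger was exposed.

For a second test, I will put a triple FLAG tag near the passenger's C terminus, away from the substitutions, in wild type and both mutants. After confirming unchanged expression, I will co-stain intact cells for tag and passenger, with untagged and export-defective controls in the same strain. Tag signal without serum signal would indicate surface protein with hidden epitopes.

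I can skip the supernatant, since finding it empty would say nothing about a passenger that stays attached.

Exposure in either test supports calling a mutant exported, though I would prefer both. I will call a defect only if the protein is expressed, resists shaving, lacks surface tag staining and shows no sign of release. It must also be digested once I permeabilize the cells, because an altered fold might simply resist the protease. Conflicting results go into the table as unresolved. The four mutants that stain can go in as exported.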